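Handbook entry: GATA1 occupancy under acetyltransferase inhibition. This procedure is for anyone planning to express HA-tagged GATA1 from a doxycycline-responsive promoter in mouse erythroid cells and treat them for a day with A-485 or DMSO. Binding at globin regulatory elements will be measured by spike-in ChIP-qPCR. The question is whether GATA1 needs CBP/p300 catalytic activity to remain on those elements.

A quick run could report "activity not required" from equal signals produced by unequal amounts of GATA1. Such masking is a possibility only, but a spike-in would not correct for the imbalance. A day of A-485 slightly elevates inducible Gal4DBD-CTT, a CBP/p300-binding fusion, in human 4D6 thymic cells. That finding may not extend to erythroid cells, so start by measuring.

1. Set up three cultures per arm at one doxycycline dose, following the ChIP timetable exactly, because the effect on protein level can depend on timing.
2. Quantify HA by immunoblot in whole-cell SDS lysates and nuclear fractions. The whole-cell sample separates a true change in amount from altered extraction or localisation.
3. Check that H3K27ac drops in the same samples, since an inactive drug would make any match meaningless.
4. If GATA1 really differs, test a doxycycline series in the A-485 arm. Doses from other cell lines may not transfer.
5. Perform ChIP at the dose that reproduces the DMSO protein level, keeping the original dose if the arms already agree.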